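Read hastily, a scarcity of connections in paired hippocampal recordings means sparse wiring. But voltage imaging can find considerably more. The approaching pipettes possibly leak ATP and GTP, suppressing transmission before recording starts, however clean the traces look.

Likewise, a slow calcium indicator, strongly expressed in mouse dentate neurons, raises their excitability and can cause seizures. Their activity then partly reflects the indicator. In both cases, the means of observation changes what is observed.

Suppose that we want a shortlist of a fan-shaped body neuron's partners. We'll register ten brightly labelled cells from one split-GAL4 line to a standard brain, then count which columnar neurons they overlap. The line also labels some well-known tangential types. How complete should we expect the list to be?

Once more, every observation involves a living cell exposed to the same tool. Our driver takes the place of pipette or indicator, and arbor reach is the readout. Those cases err in opposite directions, so we need a fact about flies: a split-GAL4 line can apparently truncate arbors, perhaps through toxicity. If ours does, partners in the missing territory will drop off the list.

Ten bright cells from one line cannot establish normal reach. Check whether the well-known types are shorter here than in other lines. Then trace the target with a driver sharing neither hemidriver, and compute overlap from the confirmed shape. Meanwhile, make two lists, one for the observed arbor and one for the whole layer.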